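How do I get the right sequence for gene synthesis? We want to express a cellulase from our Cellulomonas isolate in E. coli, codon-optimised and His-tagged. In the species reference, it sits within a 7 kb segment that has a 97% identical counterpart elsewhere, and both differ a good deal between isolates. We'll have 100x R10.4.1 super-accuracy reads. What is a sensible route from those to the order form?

**Best answer:** Start from the fact that your target has a close relative in the same sample, and your reference is only a rough guide to either. Pieces of two similar originals are easily interchanged when they're sorted against imperfect models. Where the pieces then conflict, any procedure that defaults to the model will quietly restore the model's version.

That is the danger in mapping reads, calling variants and pasting them into the reference. Reads from the counterpart can dilute your cellulase's true alleles until Clair3, or most alternatives, skips them. Each skipped SNP becomes a reference base in your order. You could pay for a hybrid enzyme that your isolate never makes.

In a long repeat with crowded variants, uncalled positions are unverified even at full depth. Take the sequence from a de novo assembly spanning the segment, or from reads extending well into its unique flanks, preferably both. Count those reads instead of trusting average read length. Inspect their base counts along the gene, which should be about as clean as in single-copy DNA. If mixtures persist, look for another copy or a mixed culture. Cross-check with Medaka on the matching basecaller model, bearing in mind that its success with such variants is only thinly established. Once any disagreements are resolved, translate the copy-specific consensus and send that for codon optimisation.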